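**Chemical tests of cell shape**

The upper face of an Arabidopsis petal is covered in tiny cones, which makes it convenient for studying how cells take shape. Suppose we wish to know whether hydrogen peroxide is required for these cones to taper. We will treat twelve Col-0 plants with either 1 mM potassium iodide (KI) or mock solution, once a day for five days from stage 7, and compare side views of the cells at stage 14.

This experiment requires two ROS stains, because demonstrating a drop in H2O2 does not show that only H2O2 changed. Under this regimen, KI broadens the cone tips and also intensifies fluorescence from dihydroethidium (DHE), a superoxide indicator. The increase is documented only pictorially, with that one reagent. Nor is the response uniform among laboratories: KI diminishes superoxide staining in Arabidopsis roots exposed to pathogens or carrying ROS-overproducing mutations. We therefore determine the direction in our own material.

Separate petals from each plant are incubated for 30 minutes in 50 mM PBS, pH 7.4, as follows.

| Target | Dye | Excitation | Emission |
|---|---|---|---|
| Superoxide | 40 µM DHE | 514 nm | 520–600 nm |
| H2O2 | 10 µM CM-H2DCFDA, then three PBS washes | 488 nm | 500–570 nm |

Corresponding patches of mock and treated epidermis are imaged under identical conditions and measured in ImageJ. The expected DHE increase might reflect feedback, tissue stress or altered dye behavior. We accordingly confirm it with nitroblue tetrazolium and report the blunter cones with both ROS changes, making no claim that peroxide depletion alone produced them.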